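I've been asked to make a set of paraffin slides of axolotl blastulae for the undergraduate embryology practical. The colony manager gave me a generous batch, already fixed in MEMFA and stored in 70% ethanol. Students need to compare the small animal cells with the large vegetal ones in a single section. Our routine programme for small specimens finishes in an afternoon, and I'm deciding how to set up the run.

Those vegetal cells are full of yolk, so I shouldn't default to brief clearing. In early Xenopus, overnight xylene reportedly improves sections despite its reputation for embrittling tissue, maybe because yolk is slow to shed the alcohol that excludes wax. I'll try an hour of absolute ethanol, an hour of absolute isopropanol, 12–16 hours of pure xylene, and an hour of paraffin at 65°C. Even for Xenopus the evidence is slim, and axolotl is my extrapolation. I'll clear a few siblings briefly, keep everything else identical, and compare the proportion of whole sections per embryo.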